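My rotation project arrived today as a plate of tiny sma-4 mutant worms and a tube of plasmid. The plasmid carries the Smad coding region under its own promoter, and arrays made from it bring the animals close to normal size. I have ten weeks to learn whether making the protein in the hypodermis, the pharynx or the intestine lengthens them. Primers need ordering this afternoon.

Most people would reach for rol-6 or dpy-7 to cover the hypodermis, then cross it off if the worms stayed small. But these collagen promoters can give no Smad rescue even while functioning in that tissue, and I cannot count on more DNA to fix it. My primers will therefore amplify the elt-3 promoter. Recovering around half of the native gain, or somewhat less, would be unsurprising.

My other rule is that no tissue gets dismissed on a solo injection. Any hypodermal or intestinal construct that fails will go in again with myo-2 and marg-1 constructs, for comparison with those two pharyngeal drivers by themselves. Its contribution may be large and visible only then.

For every line, I will take the ratio of transgenic to sibling mean length, subtract one, and multiply by 100. Imaging will be at 96 and about 120 hours after egg laying at 20°C, as faster maturation exaggerates early rescue.

Reports on these drivers disagree, and sma-4 may behave differently from sma-3. I will build a matched rol-6 version to find out.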